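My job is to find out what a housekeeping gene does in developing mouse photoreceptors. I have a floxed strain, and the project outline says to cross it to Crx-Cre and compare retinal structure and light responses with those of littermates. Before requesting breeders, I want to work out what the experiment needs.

Which Crx-Cre, though? There are two, and they can give different answers. On an HSP90α-null background, removing HSP90β with the 12-kb driver yields small mice with whorled retinas. With the 219-kb BAC driver, growth and early layers are preserved, yet most photoreceptors build no outer segment. I can't assume my gene will repeat that pattern. Still, the 12-kb driver also deletes in pigment epithelium, which probably needs my gene, so I couldn't simply blame photoreceptors for a defect. I'll request BAC-Crx-Cre and stain retinal sections to verify that the protein is gone.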